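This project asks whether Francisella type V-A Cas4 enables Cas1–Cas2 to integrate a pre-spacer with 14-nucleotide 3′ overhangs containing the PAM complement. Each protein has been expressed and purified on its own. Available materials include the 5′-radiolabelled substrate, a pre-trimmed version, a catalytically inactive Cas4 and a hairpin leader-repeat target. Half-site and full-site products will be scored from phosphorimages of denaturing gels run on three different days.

The primary comparison will be Cas4 pretreatment against no Cas4. Simultaneous mixing cannot answer the question, because Cas1 can inhibit Cas4 and prevent the trimming that integration requires. That condition will run alongside, with no band expected.

For pretreatment, 10 nM substrate will receive only Cas4, at about 5 µM, for 30 minutes at 18 °C in buffer containing magnesium and DTT. A pilot titration and time course will fix conditions under which shortened DNA survives. Cas1 (1 µM), Cas2 (5–10 µM) and target (150 nM) will follow for 30 minutes at 30 °C, before quenching with EDTA and proteinase K.

A negative result will be interpreted only if Cas4 alone cleaves and Cas1–Cas2 integrates the pre-trimmed substrate. Cleavage that disappears when Cas1 is included will be scored as inhibition. Cleavage by the inactive mutant will indicate contamination.

Existing support for the order effect is qualitative, so conclusions will be confined to our conditions. Statements about PAM removal or orientation will require junction sequencing.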